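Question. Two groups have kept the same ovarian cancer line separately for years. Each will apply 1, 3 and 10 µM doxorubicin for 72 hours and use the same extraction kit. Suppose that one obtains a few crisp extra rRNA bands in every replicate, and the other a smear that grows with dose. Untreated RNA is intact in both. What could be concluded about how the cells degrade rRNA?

Model answer. Each group is treating its own long-kept stock as the normal line. Stocks acquire hidden differences, whose effects are easily assigned to the experimental manipulation. In flies, a stock used to switch on transgenes in glial cells can itself stall the dismantling of nerve-muscle junctions, for unknown reasons, so the transgene gets too much credit.

Here the drug could get sole credit for a pattern that depends on the culture's history. It is tempting to accept the bands as site-specific cleavage and blame the smear on clumsy extraction. However, intact controls and dose dependence argue against handling damage, and diffuse fragments are what clean cells typically give. Mycoplasma can replace them with discrete bands, so the neater result may be the misleading one.

No mechanism follows yet. Nor is infection proved, since apoptosis can also give discrete fragments. Both groups should test the cultures actually used for Mycoplasma by PCR, because neither replication nor intact controls excludes it. Any positive stock should be replaced, or cured and retested, and the doses repeated. Bands that give way to a smear would implicate infection, while bands that remain in clean cells would justify studying specific cleavage.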